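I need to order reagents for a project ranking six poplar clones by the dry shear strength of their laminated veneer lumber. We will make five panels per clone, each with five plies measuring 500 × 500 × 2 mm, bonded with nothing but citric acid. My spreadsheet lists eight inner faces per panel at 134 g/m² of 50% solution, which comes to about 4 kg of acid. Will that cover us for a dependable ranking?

Budget for four coated faces per panel, and press each against an untreated face. Coating all eight invites severe delamination, so your ranking could reflect fabrication failures more than differences among clones.

Each 0.25 m² face takes 33.5 g of solution. That makes 134 g per panel and 4.02 kg for thirty, containing about 2 kg of acid. Order extra for spray losses and a pilot.

Treat and label the upward sides of the bottom four plies, keeping mist off everything else. After six hours of drying at 60 °C, lay them up with labels upward and grain aligned beneath the clean fifth ply. Give every clone the same 180 °C cycle of 1.5 MPa (5 minutes), 3.0 MPa (10 minutes), 1.5 MPa (2.5 minutes) and 0.5 MPa (2.5 minutes).

The harm from paired coatings is known only qualitatively and may reflect total dose. Use the pilot to compare replicates with 33.5 g on one face, half that on each, and 33.5 g on each. Confirm intact edges and at least 1 N/mm² before committing your clone material.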